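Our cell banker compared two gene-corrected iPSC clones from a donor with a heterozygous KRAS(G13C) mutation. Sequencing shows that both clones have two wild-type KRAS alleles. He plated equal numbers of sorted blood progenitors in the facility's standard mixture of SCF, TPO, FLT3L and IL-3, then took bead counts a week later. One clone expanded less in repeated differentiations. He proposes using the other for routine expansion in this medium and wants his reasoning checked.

His reading is sound. Had one clone retained G13C, its low yield could have depended on IL-3, which can reverse the advantage mutants show in SCF plus FLT3L. Reports of that effect are mixed, so check it when comparing mutant with wild type. Both of these clones are wild type, however, so that explanation does not apply.

He should calculate fold expansion as final viable cells divided by cells plated, compare the clones within each differentiation, and use the one that consistently expands more.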